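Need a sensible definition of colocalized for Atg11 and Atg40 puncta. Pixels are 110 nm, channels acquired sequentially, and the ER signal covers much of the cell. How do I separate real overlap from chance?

Call a pair colocalized when the fitted centers lie within about 220 nm (two pixels), then compare that frequency with random placement on the same cell's ER. Whole-cell Pearson or Manders coefficients would mostly reflect the ER signal.

1. Register the channels with 100 nm multicolor beads, and check bleed-through with single-label strains. Acquire both colors at each z plane, about 250 nm apart, to limit movement.
2. Detect puncta independently in each channel with fixed settings. Require Atg40 spots to exceed the neighboring ER, starting at about 1.5-fold, and fit Gaussians for subpixel positions. Avoid projections, which create false overlaps.
3. Score the fraction of Atg11 puncta with an Atg40 partner in the same or an adjacent plane.
4. Reposition the Atg40 puncta randomly within that cell's ER mask 1,000 times and rescore. Since Atg11 is usually perivacuolar, also try preserving each spot's distance from the vacuole.
5. Report observed minus chance overlap for at least 50 cells in each of three cultures, treating cultures as replicates. Check that the conclusion holds at cutoffs from 150 to 300 nm.

If Atg40 is too diffuse to segment, compare its intensity at Atg11 puncta with nearby ER, ideally normalized to Sec63. If spots move between exposures, fix briefly or use a short time-lapse to require persistent pairing.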